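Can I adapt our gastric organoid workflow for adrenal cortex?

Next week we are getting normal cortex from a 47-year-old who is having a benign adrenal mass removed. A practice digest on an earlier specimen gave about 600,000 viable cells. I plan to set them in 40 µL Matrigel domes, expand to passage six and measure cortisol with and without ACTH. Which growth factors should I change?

The most important change is to leave out the Matrigel and grow the cells in suspension. In domes, adult adrenocortical cells tend to grow adherently, and you can expect to lose most when you passage. A gastric stem cell can build an organoid alone, but adrenal cells have limited capacity to divide and rely on self-assembly, which gel probably hinders.

Also bring your assay forward to passage three at the latest. Expansion falls off afterwards, even though the organoids can look fine for months. Start more wells if you need more material.

1. Coat 24-well plates with 1.6% Pluronic F-127 in PBS for two hours at room temperature. Wash twice with PBS.
2. Mince the cortex and digest in 1,000 U/mL collagenase I for 30 minutes at 37°C. Quench with 10% serum and strain at 70 µm.
3. Make up advanced DMEM/F-12 with B27, GlutaMAX, HEPES, antimicrobials, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 500 nM A83-01 and 5 µM Y-27632. Add, in ng/mL, WNT3A (200), R-spondin1 (500), EGF (50), FGF2 (50), FGF7 (25) and FGF10 (100).
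4. Seed about 30,000 cells per well directly in this medium. A yield like your last would fill 20 wells.
5. Feed every three days, keeping the floating aggregates.
6. At each passage, divide cells recovered by cells seeded, and let that guide the donor's split ratio and timing.

You should see floating organoids within a week. If cells spread on the plastic, suspect your coating. Look for plentiful lipid droplets, NR5A1 and CYP11B1 in most cells, SULT2A1 in few and CHGA in almost none, then confirm that ACTH raises cortisol.

The organoids will be mainly fasciculata-like, without zonation or medulla. Support for this approach comes from one laboratory and doesn't exclude other matrices, so you could try one on spare cells and compare recovery after passaging.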